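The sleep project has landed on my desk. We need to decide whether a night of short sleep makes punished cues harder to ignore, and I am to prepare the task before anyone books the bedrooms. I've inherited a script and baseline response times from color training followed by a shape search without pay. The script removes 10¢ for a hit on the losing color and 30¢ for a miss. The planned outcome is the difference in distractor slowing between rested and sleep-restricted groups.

First I need the value of a hit relative to a miss: −10 − (−30) = +20¢. So our punished cue is well worth finding, and a sleep effect could really concern reward. That interpretation isn't proven, but this script cannot rule it out.

I'll make misses, including timeouts, worth nothing on all colors. Hits on the losing color will subtract 10¢ eight times in ten and add 10¢ the other two. The winning color gets the inverse, and neutral stays unpaid. Volunteers will hear only that their balance can rise or fall.

Free misses feel risky, yet loss accuracy should dip only modestly. Tired people may differ, so I'll pilot the deadline in both groups, tracking accuracy and timeouts by color and block.

Even a modest dip means fewer learning opportunities. The program will therefore always pick the color with the fewest hits, settling ties randomly.

Before interpreting any sleep difference, I'll ask everyone why their balance changed and test whether mentioning color interacts with distractor condition. Finding neither loss capture nor that interaction would make deliberate withholding less likely, though still possible.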